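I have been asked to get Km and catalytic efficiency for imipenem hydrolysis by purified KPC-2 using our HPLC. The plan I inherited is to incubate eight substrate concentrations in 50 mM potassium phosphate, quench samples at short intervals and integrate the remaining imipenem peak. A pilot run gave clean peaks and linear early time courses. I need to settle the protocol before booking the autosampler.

A quick run of this plan would probably overstate Km and understate efficiency, perhaps severalfold, with nothing odd in the chromatograms or the fit. The error arises in the reaction tube, whatever detector follows. Phosphate is a competitive inhibitor of KPC-2, with Ki around 7 mM, and multiplies Km by 1 + [phosphate]/Ki while barely touching kcat. It would push up any inhibitor IC50 we measured later, too.

I will therefore incubate in 10 mM HEPES at pH 7.0, with 150 mM NaCl and 0.1 mg/mL BSA. I also need to check the enzyme stock, so that it contributes less than about 0.5 mM phosphate.

The effect is best established for cephalothin, so I should measure its size for imipenem myself. For each buffer, I will run replicate curves at 10, 30 and 100 mM, holding pH fixed and matching ionic strength with NaCl. Then I will fit them together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration. My working concentration must sit well below the fitted Ki.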